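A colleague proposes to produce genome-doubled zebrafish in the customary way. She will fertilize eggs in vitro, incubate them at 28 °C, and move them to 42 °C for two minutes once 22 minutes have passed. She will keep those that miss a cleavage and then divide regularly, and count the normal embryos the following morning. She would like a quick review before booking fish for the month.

Run an 18-minute start beside the 22-minute one before booking the month. Tolerance of this shock peaks briefly at 18 minutes, so more of the embryos she keeps will develop normally. A clean stall alone does not ensure that. What remains open is whether she would have as many to keep. She should halve several clutches between the two times, check ploidy with chromosome spreads, and divide normal, doubled embryos by all eggs treated. She should switch if 18 minutes improves that figure, and otherwise carry on with 22.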